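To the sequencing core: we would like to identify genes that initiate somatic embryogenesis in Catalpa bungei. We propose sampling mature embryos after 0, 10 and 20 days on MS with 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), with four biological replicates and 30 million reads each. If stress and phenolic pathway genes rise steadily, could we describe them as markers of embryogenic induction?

Thank you for the outline. The samples are labelled by what a conventional treatment is supposed to do, with no confirmation that it does so in this material. If a borrowed treatment sends tissue down another path, profiling faithfully describes that path under the wrong name, and replication cannot expose the error.

Your time course would probably describe tissue in decline. Mature C. bungei embryos given 2,4-D with little cytokinin produce only brown callus that later becomes necrotic. Why is not known, and only one genotype has been characterised, but your proposed markers could simply be markers of injury.

We suggest rebuilding the series around the route that does reach embryogenic tissue. Induce in darkness on MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), which gives green callus on slightly more than half of explants. Sample some green, compact callus and carry the rest to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days. Sample again when it is yellow-green, then transfer to 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA.

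Only about a sixth of those pieces become embryogenic within 20 days. Please collect embryogenic and non-embryogenic pieces separately from that final medium, and send us both.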